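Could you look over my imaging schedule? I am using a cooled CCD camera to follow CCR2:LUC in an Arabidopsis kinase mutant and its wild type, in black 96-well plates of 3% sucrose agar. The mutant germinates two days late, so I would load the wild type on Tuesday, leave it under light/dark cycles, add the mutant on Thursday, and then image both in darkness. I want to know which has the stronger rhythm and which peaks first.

Sow the mutant earlier, entrain both on growth plates, load both late on Thursday, and image from that dusk. Otherwise, two extra cycles in the wells could delay your wild type by about two hours, damp its rhythm and leave more seedlings unfittable, making the mutant look early and robust. A camera would record that deterioration just as a luminometer would.

For each genotype, report the percentage of failed fits and give every failure a relative amplitude error of 1 before averaging. Higher means weaker, and dropping failures would flatter the weaker group.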